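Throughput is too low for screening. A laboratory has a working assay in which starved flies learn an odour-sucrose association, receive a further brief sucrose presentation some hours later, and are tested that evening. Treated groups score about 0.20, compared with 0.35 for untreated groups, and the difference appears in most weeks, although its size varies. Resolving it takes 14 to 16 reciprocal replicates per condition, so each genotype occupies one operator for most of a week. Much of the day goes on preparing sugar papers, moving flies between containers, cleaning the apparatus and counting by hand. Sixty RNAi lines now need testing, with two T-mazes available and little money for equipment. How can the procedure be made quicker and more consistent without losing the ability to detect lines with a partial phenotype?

Screen in two stages and cut handling, since simply reducing replicates will hide partial phenotypes.

- Prepare papers in weekly batches and give the second sucrose by flipping flies into prelined agar housing vials. Keep this step out of the mazes and away from odours, since either can prevent the drop in score.
- Stagger reciprocal groups across both mazes, with dedicated tubes for each odour to reduce cleaning.
- Freeze and photograph tested flies, then count them in Fiji.
- Run six replicates per condition, keeping treated and untreated groups for every line and sharing daily driver controls. Fix age, starvation and timing.
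- Advance roughly the third with the smallest treatment effects, plus ambiguous lines, and flag poor learners separately.

Confirm with fresh crosses, testing the genotype by treatment interaction. A halved effect can need several times your usual replication, so first resample existing data to estimate what your cutoff would miss.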